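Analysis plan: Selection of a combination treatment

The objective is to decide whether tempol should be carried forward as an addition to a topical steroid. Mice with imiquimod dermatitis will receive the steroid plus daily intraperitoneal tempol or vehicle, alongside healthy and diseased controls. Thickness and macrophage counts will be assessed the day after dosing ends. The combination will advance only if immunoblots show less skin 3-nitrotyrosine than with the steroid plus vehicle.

The advancement decision will use a separate cohort euthanized 30 minutes after its last injection, with controls timed identically and skin frozen immediately. Tempol's suppression of 3-nitrotyrosine disappears within a day even when pathology improves, so next-day tissue could wrongly eliminate the combination. After confirming that disease raises the normalized whole-lane signal, we will compare the two steroid arms at 30 minutes. Next-day blots will address persistence only. Because evidence on timing is sparse, a pilot will check early, intermediate and pre-dose collections in steroid-treated mice.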